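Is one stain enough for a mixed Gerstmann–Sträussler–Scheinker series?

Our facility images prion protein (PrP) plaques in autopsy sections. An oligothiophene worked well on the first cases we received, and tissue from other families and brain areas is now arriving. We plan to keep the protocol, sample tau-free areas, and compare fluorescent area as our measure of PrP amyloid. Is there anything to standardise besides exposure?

Validate the dye for each variant and region first. pFTAA and HS-84 stain A117V cortical plaques but can miss real amyloid cores in F198S cerebellum, highlighting probable Aβ around them. Tau-free sampling therefore cannot make the signal specific to PrP.

Published evidence is scant, so compare adjacent sections stained with your dye, thioflavin S, and antibodies to mid-region PrP and Aβ. Keep your protocol wherever it reproduces thioflavin-positive, PrP-positive cores. Elsewhere, and by default in F198S, measure the tissue fraction occupied by thioflavin cores, leaving out Aβ rims.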